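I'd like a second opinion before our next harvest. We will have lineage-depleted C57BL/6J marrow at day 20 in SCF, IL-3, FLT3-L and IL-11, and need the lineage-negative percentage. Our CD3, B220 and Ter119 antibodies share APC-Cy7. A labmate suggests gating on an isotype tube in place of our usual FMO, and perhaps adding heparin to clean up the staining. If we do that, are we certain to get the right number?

No. Isotype gating is the right default here, but isotypes can be more or less sticky than your antibodies, and a higher gate can lose dim true positives.

Without it, though, you could be badly wrong. Mast cells can be the majority well before day 20, and they can bind these antibodies nonspecifically. The FMO cannot show binding by antibodies it omits, so its gate calls the resulting broad, dim population lineage-positive. You then undercount lineage-negative cells and may report differentiation that never occurred.

I would proceed this way.

1. Give FcεR1α its own channel alongside CD11b/Gr-1. Report lineage-negative FcεR1α-positive and FcεR1α-negative cells as two numbers.
2. Keep the full stain and the FMO, which is still your control for spillover spread. Add an identically treated tube containing the rest of the panel, with the three pooled antibodies replaced by APC-Cy7 controls matched for isotype and concentration.
3. Compare the controls. Wherever the isotype is higher, place the gate above its dim population. If they agree, use the FMO. This choice has the greatest effect on your percentage.
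4. Stain fresh marrow and confirm that its known positives clear the gate.
5. Turn to heparin if you also need to reduce the binding, which regating leaves untouched. Incubating the cells with it can suppress the artifact in these cultures, but neither the dose nor the effect on true staining is established. Run a titration, comparing isotype tubes with and without heparin, and keep it only if background drops while true staining survives. Failing that, titrate the antibodies or change fluorochrome.

Granules, Fc receptors or other surface sites might explain the binding, and it isn't known whether Fc block prevents it, so keep the isotype tube even if you block.

Go ahead with all three tubes, and report the number once the fresh marrow check passes.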